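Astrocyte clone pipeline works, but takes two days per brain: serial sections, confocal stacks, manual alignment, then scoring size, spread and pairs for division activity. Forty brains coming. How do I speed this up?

I'd stop taking detailed stacks of everything and align cell coordinates instead of image volumes. Size and spread only require each cell's position and colour.

I'd also drop pairs as your division readout. In mouse cortex, sister astrocytes separate less as the tissue matures, and some seem to stay side by side, so pairs remain common at three weeks, when division has almost stopped. Score Ki67 or EdU in a few sections per brain instead. Decide now, since EdU must go in before collection.

Time one brain first, since the order below assumes imaging and alignment dominate.

1. Find clones with a quick overview. Scan every section at 4x to 10x on a slide scanner or motorised widefield microscope, then send only the clone positions to the confocal.

2. Image just well enough to separate nuclei. A 20x objective, roughly 0.6 to 1 µm pixels, 2 µm steps and minimal averaging is a good start. Run saved positions overnight.

3. Cut fewer sections. If your labelling allows, 80 to 100 µm vibratome sections reduce both handling and alignment. Mount them in order, with one hemisphere notched.

4. Automate detection. Cellpose or StarDist works well on nuclei, and Imaris spots suits somata. Avoid segmenting whole astrocytes, and review close pairs by eye because they tend to be merged.

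5. Register only the sections containing each clone. Use TrakEM2 for automatic rigid alignment, or BigWarp with vessels and pia as landmarks, then transform the coordinates. Correct for z shrinkage and remove cells counted twice at cut faces.

6. Script the scoring. Calculate cell number, spread and nearest neighbour distances, blind to group. If you keep pairs, use one fixed threshold and report them as spatial arrangement.

Before committing, rerun two or three brains you've scored manually and check that the results agree, especially for dense clones. Then process in batches with the groups mixed.

If alignment remains the bottleneck, serial two-photon tomography gives images already in register. Clearing with light sheet imaging is also good for bright, sparse clones, but pilot it for fluorophore survival and pair resolution. I'd only switch if a local facility already runs either routinely, as setting up could cost more time than it saves.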